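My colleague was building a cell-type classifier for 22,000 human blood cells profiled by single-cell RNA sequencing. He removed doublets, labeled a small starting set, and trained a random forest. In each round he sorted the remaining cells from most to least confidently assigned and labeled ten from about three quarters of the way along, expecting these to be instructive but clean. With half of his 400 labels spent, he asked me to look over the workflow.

The doublets were already filtered, yet he is still skipping the most uncertain cells. On cleaned data, selecting around the 75th percentile of uncertainty generally trains a poorer classifier than random picks, whereas selecting the extreme generally trains a better one. He should compute H = −Σ p log₂ p over each unlabeled cell's predicted probabilities, label the ten highest, and retrain each round, discarding suspicious cells on inspection. The gap's size is uncertain, but he can measure it on annotated blood data against equal-budget random selection, using held-out balanced accuracy.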